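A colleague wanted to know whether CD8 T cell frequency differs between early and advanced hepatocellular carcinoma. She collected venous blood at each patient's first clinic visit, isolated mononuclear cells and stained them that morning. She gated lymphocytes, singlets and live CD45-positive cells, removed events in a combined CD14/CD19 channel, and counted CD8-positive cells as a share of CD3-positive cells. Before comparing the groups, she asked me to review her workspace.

These cells came from a vein and were stained fresh, which matters more here than the diagnosis. Had she digested the tumours or the surrounding liver, I would have questioned her dump channel. In those tissues, a variable share of real CD8 T cells carries CD14, apparently picked up from myeloid neighbours. Dumping CD14 then removes a different proportion from each patient, and the remedy is to give it a separate channel and display it only after gating CD3 and CD8.

Circulating CD8 T cells rarely carry CD14, and hers had no period of culture in which to acquire it. Her dump is removing monocytes and B cells, as intended, at little cost to the count. I told her to keep the gates and compare the two groups as planned.

If she later adds resected tissue, she should measure the CD14-positive fraction in those specimens before reusing this panel, because laboratories disagree about how large it is. The present samples need no restaining.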